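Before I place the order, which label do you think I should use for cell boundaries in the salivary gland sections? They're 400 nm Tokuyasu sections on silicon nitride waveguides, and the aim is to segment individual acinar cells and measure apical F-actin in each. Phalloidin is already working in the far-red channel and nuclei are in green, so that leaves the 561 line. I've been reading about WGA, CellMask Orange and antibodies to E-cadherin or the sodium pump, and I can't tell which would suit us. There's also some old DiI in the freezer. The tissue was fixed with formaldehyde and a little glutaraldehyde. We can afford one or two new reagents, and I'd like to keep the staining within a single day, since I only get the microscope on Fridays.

I'd order an antibody to the sodium pump (Na/K-ATPase alpha 1) and a highly cross-adsorbed Alexa Fluor 568 secondary. It marks the basolateral membrane, so it separates neighbouring cells and closes their basal side, while your phalloidin supplies the apical edge. Choose one with published immunofluorescence in your species, preferably a rabbit monoclonal if the tissue is mouse. Ducts will be much brighter than acini, so set the exposure on acini.

E-cadherin is my second choice. It gives crisp lateral borders and is better if basal infoldings make the pump signal too diffuse, but it often leaves the basal side open. The other labels are poorly suited to this tissue. Sectioning exposes internal membranes, so CellMask Orange and DiI will stain the abundant ER and granules, and both can coat the waveguide. Combining CellMask with phalloidin can also leave bright spots of actin label on the chip, which could inflate your apical measurements. WGA binds mucins and secretory granules, right where you want to measure.

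The staining takes about three hours. Wash off the pickup solution, using PBS at 37 °C for 20 minutes if the tissue was gelatin embedded. Quench with 50 mM glycine for 15 minutes and block in 1% BSA for 20 minutes. Apply primary for an hour, starting at 1:100, then secondary at 1:400 for 45 minutes with your phalloidin, washing well after each. Finish with the nuclear stain. You don't need detergent, and the sections must stay wet. You can also stain on Thursday and keep the chips in PBS at 4 °C, adding phalloidin on Friday.

On the first run, try 1:50 and 1:200 too, and include a section without primary. Glutaraldehyde is the main risk: if that control glows, try fresh 0.1% sodium borohydride for five minutes, watching that bubbles don't lift the sections. If the epitope seems masked, move to E-cadherin.

For analysis, measure actin in a band of fixed width along the lumen, and select cells with a visible nucleus and luminal edge, since many 400 nm profiles will miss the apex.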